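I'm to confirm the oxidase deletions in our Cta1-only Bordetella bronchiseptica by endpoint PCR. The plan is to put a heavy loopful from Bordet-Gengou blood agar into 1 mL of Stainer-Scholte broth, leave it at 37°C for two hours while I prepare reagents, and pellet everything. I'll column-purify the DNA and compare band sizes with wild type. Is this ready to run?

Blood carried into a PCR is the obvious concern, but the column purification deals with that.

I also notice a sudden change of medium, and cells shaped by one environment sometimes can't get going in another. This very mutant, for unknown reasons, won't grow in that broth straight from blood agar, although it does after passage on Stainer-Scholte agar. In a growth assay, that would masquerade as a defect.

It can mislead me only if my answer depends on multiplication, however. A heavy loopful already holds far more template than I need, and a deletion is the same size in a stalled cell as in a dividing one. I'll run the plan as written, extract the whole pellet, and read the bands.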